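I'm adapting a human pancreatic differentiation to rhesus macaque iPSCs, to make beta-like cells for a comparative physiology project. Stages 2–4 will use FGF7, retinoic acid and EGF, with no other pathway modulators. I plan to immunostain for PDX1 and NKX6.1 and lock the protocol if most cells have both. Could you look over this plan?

Your media contain no BMP inhibitor. In one such human protocol, double-positive progenitors express intestinal CDX2 and make very few beta-like cells, so check your macaque cultures before locking anything.

Co-stain CDX2 after stage 4, using definitive endoderm as the negative control, and divide triple-positives by all PDX1+/NKX6.1+ cells. Induce sister wells and score NEUROD1 and NKX2.2 on day three. If co-expression is high and induction poor, try 50 ng/mL Noggin throughout stages 2–4 beside your original. Low CDX2 alone won't ensure success, so lock the version that delivers the C-peptide+/NKX6.1+ yield you need.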